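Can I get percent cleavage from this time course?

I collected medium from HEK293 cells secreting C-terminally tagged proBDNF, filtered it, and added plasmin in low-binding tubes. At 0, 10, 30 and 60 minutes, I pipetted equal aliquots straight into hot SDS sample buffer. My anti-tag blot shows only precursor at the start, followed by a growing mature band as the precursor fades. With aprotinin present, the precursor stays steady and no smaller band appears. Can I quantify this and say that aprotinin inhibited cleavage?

Yes, standard band quantification suits this experiment.

An absent fragment is hard to interpret when you blot a cleared tissue lysate, since the pieces of a secreted protein may extract unequally. Slit in Drosophila embryos illustrates the difficulty. Its C-terminal piece can be obvious around 80 kDa without collagenase, or scarcely seen until collagenase brings it out around 40 kDa. Nobody knows why labs differ, so with embryos you would check for yourself: look at both sizes and the N-terminal piece, then search the medium and pellet and test for matrix retention.

Your cleavage took place in filtered medium, and the aliquots went directly into sample buffer. Nothing was separated after the reaction began, so precursor and product reached the gel together. Collagenase would add nothing. Go ahead as follows.

1. Run the inhibited and uninhibited series on one gel, alongside medium incubated without plasmin.
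2. Use a short dilution series to confirm that both bands lie within the linear detection range.
3. Make sure that both forms transfer well. A 0.2 µm membrane helps retain small proteins such as mature BDNF.
4. Measure the precursor signal, P, and the mature signal, M, in every lane, subtracting nearby background.
5. Calculate percent cleaved as 100 × M/(M + P). Each form carries one tag, so no molecular weight correction is needed.
6. Check that M + P stays roughly constant. A falling total could mean further digestion, tag removal or unequal detection, and would make the affected percentages unreliable.
7. Repeat with independent batches of medium, and plot percent cleaved against time for both conditions.

For the aprotinin lanes, report the product as below your detection limit. Together with the steady precursor and the clear conversion without inhibitor, that supports saying that aprotinin inhibited cleavage in your assay.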